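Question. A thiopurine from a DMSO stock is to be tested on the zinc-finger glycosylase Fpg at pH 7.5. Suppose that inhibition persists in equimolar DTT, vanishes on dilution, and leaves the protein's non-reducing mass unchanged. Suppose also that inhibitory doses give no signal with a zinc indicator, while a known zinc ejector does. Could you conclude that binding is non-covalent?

Model answer. Part of the argument rests on a protectant failing. That alone is weak, because damage that is merely slowed can still be nearly complete when measured. Stocks of 2-thioxanthine in DMSO, for example, can form a disulfide that oxidises Fpg's zinc finger, and equimolar thiols protect poorly. Such a case calls for stock analysis, zinc release rates and an excess-TCEP control.

But that explanation requires lasting damage. An oxidised finger loses zinc, changes the protein's mass, and isn't repaired by dilution. Here the zinc stays bound, in an assay shown to detect its release, the mass is unaltered, and activity returns. There is no accumulated damage for the DTT result to conceal. Yes, report the compound as a reversible, non-covalent inhibitor.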